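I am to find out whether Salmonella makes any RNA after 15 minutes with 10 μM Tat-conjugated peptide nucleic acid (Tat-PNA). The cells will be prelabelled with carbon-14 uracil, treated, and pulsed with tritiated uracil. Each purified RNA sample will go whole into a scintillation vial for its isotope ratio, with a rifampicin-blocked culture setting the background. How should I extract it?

I would normally use hot formamide and a column, though that means trusting a routine method with newly treated cells. When treatment changes how a sample behaves during preparation, the difference can pass for biology. This very conjugate gives shifted 23S and 16S bands after hot formamide, even with cleanup, although lysozyme extracts look normal. Free Tat gives no warning, so sizing work needs validation with the intact conjugate.

My extracts may well have that shift. To mislead me, however, it needs a measurement that depends on where RNA migrates. I won't be sizing anything or cutting out bands. An isotope counts the same wherever its RNA would have run, and the carbon-14 corrects for overall recovery.

I'll lyse every culture in hot formamide, remove unincorporated label on columns, and compare the ratios with background. No second lysis method is needed.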